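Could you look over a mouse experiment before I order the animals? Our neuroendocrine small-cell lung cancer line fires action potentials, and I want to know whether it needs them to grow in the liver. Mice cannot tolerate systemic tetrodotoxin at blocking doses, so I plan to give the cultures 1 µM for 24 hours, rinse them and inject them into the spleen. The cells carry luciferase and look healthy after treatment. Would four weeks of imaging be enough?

Change the treatment first, because inhibition has to continue while the tumours grow. A day of tetrodotoxin followed by rinsing can stimulate these cells and increase liver burden, making firing look protective. They probably compensate for silence and overshoot on release, which can happen inside the mouse however quickly you inject.

1. Express the chloride channel PSAM4-GlyR. Confirm that its ligand, uPSEM817, suppresses firing, since this depends on your line's chloride gradient.
2. Inject cells with or without the channel, and give each group ligand or vehicle.
3. Dose at 0.3 mg/kg intraperitoneally, five days a week. Begin on day three for outgrowth, or at injection for seeding.
4. Test ligand withdrawal in culture, and shorten dosing gaps if activity overshoots.
5. Alongside, compare colonies under vehicle, continuous tetrodotoxin and washout. Measure phospho-CREB before, during and repeatedly after block.

Firing promotes growth if the ligand slows only the tumours carrying the channel. The animal evidence is limited, so use a pilot to set group sizes and imaging duration.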